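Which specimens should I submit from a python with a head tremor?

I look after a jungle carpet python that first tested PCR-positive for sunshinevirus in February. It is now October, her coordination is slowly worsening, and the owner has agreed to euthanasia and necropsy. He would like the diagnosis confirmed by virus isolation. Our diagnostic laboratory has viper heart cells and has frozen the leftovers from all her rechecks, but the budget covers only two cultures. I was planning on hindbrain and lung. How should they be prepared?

In pythons infected for months, the sites of damage do not predict where virus can be recovered. The hindbrain usually has lesions and the lung often has inclusions, yet both are likely to give negative cultures. Brain injury may be partly immune-mediated, although that explanation is untested. Oral and cloacal shedding persists, so I would spend your two cultures on her best swab and on pooled liver and kidney.

1. Take combined oral-cloacal swabs into buffered saline weekly while she is alive, freezing a portion of each. If euthanasia is close, swab several times beforehand.
2. Have the laboratory rank these and all her archived swabs by qPCR, then culture the one with the highest load. This choice matters most. Loads fluctuate and tend to be lower after roughly seven months, so an April swab may beat an October one. There is no established cutoff for success.
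3. Vortex and clarify that fluid, and put it through a 0.45 µm filter. Inoculate the viper heart cells using medium with antibacterial and antifungal agents. These precautions deal with the contamination that puts people off swabs.
4. At necropsy, pool liver and kidney, then homogenise and clarify them for the second culture. Either organ can yield virus, and pooling covers both for one fee.
5. Send brain and lung for histology, and freeze spare tissue and swab fluid.
6. Passage about weekly, watch for syncytia, and confirm by qPCR of the supernatant. The controls should be samples from uninfected snakes.
7. If neither culture grows virus, put any further money towards another high-load swab. Negative tissues do not clear her of infection.

The evidence for this order is limited, and part of the swab's advantage comes from having many dates to choose from. A single swab on her last day may do less well.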